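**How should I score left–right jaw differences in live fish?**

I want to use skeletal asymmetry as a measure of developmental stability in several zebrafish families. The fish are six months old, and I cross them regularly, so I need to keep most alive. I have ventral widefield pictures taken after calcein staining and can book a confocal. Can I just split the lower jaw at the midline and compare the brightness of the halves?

That could rank your fish by which side last shed its skin. Each half carries a disc and a row of breeding tubercles, and calcein stains their dead, keratinized caps. A disc or row can go dark within a day, especially after spawning, and will not stain again for 7–14 days. Neither the opposite side nor a baseline image cancels this. The essential thing is to keep tubercles out of the measurement.

1. Anesthetize each fish and mount it belly up. Map tubercles in both sexes at every session, using reflected light, fluorescence and a lateral view.
2. Image before and after staining (100 mg/l for two hours), along with a fluorescent reference.
3. Take confocal stacks from the skin into the dentary. Keep settings fixed, set the pinhole near one Airy unit, and record reflection to find the surface.
4. In orthogonal views, separate the shallow hollow cones from the bone beneath. Set this boundary for each stack by anatomy, since both can be bright.
5. Mask the epidermis before any projection. Choose matching left and right regions by landmarks, ideally away from tubercles, which may block some light.
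6. If you use widefield instead, discard every area where tubercles appeared at any session, even unstained, with a border wide enough for their glow. Keep background regions outside it too.
7. For each side, compute F = (mean bone − mean background) / mean fluorescent reference. Subtract prestaining F from poststaining F, then compare sides.
8. Log your crosses and measure the tubercles separately. Be suspicious of asymmetry that follows their brightness, appears suddenly, or resolves within two weeks.

The timing comes from limited observations, and the masking is reasoned from anatomy. Estimate the bias by scoring pilot fish with and without masks, confirm where the dye sits in cryosections, and validate your scores against micro-CT or histology.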